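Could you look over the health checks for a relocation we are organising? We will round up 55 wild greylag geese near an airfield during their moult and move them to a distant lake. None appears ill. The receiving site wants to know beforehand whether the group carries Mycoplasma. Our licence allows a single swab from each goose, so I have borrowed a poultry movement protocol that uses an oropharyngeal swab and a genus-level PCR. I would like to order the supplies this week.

Poultry protocols sample the throat because the familiar chicken mycoplasmas live in the airways, but in geese this can make a group full of carriers look almost clear. Goose mycoplasmas favour the cloaca and reproductive tract, including in healthy wild birds.

Spend your one swab on the cloaca. Ease a sterile synthetic tip 1–2 cm into the vent and turn it against the lining. Chill it in PCR-compatible medium and freeze it that day at −20 °C or colder. Run the genus 16S PCR with an internal amplification control, since faeces can inhibit it. Follow positives with species assays, starting with M. anserisalpingitidis, and sequence the 16S product of any left unnamed.

The evidence is thin for greylags and comes mostly from dead geese of other species. If the licence can be amended, swab both sites in some birds and compare how many are positive at only one.

Give the receiving site the fraction positive and the site sampled, explaining that finding DNA demonstrates neither illness nor spread.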